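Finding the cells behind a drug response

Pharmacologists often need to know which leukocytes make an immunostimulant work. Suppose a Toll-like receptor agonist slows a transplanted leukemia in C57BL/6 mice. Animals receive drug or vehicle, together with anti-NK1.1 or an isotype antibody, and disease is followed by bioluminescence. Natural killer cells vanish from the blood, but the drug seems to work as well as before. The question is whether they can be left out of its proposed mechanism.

That conclusion depends on whether the leukemia itself carries NK1.1. Cancers can express markers outside their lineage, and an antibody that attacks the cancer can offset the protection it removes. Neither an isotype group nor an empty NK gate excludes this. How often it matters is poorly documented, so each line needs checking.

Stain the actual inoculum with the depleting clone, ideally before any animals are assigned. Block Fc receptors, exclude dead cells, and run an isotype alongside splenocytes as a positive control. Repeat on leukemia recovered from untreated mice, gating out host lymphocytes, because expression can shift in vivo.

Negative staining permits the ordinary interpretation. Positive staining calls for an experiment in which no susceptible tumor meets the antibody. One option is to knock out the target in the leukemia, then verify that growth and drug response persist and any direct antibody effect disappears. Another is to use genetically NK-deficient hosts, although their immune responses may develop differently. Earlier dosing is unreliable because antibody lingers. Until direct action is excluded, the NK contribution remains undetermined.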